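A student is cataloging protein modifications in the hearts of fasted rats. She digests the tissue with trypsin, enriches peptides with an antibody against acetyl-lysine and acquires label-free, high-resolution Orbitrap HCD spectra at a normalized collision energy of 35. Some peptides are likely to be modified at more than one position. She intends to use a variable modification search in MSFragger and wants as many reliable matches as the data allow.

HCD spectra arise when collisions heat a peptide until its weaker bonds break, so a modification appears on the fragments only if it outlasts the backbone.

Question 1. When does a variable modification search miss many matches?

It does so when the modification usually leaves, as phosphate does from serine and threonine at energies around 35. The predicted modified fragments are then scarce. Searching phosphate solely as labile mass offsets finds more matches, even compared with using offsets and variable phosphate together.

Question 2. Does her collision energy call for that treatment?

It does not, because she enriched acetyl-lysine. The acetyl group is held by a stable amide bond and generally stays on the b and y ions. Those shifted peaks support both the sequence and the site.

Question 3. How should she proceed?

She should keep her plan, setting 42.01057 as a variable modification on lysine and permitting several per peptide. She should allow extra missed cleavages, since acetylation blocks trypsin at that residue, then validate and filter to 1% FDR.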